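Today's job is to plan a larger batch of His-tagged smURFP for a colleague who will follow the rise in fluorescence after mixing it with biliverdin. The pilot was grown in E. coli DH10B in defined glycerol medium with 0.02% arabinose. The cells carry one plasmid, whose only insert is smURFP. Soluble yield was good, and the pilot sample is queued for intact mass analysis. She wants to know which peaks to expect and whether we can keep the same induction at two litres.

A smURFP chain gains about 583 Da when it attaches biliverdin, so its mass spectrum reflects how much pigment was available for the chains being made. When heme oxygenase is co-expressed, that makes induction strength important. Strong induction probably outruns the pigment supply and leaves most chains empty, whereas tenfold less inducer can fill most of them, including both sites of a dimer. For such a culture I would titrate the arabinose and measure holo/(apo + holo) for each preparation.

Here, though, the only insert is smURFP. We have supplied no oxygenase, this laboratory strain makes no appreciable biliverdin, and the medium contains none. There is no supply for translation to outrun, and the chains should be empty at any arabinose concentration. That is also what she needs, since she wants to watch the pigment bind. Lowering the inducer would probably just cost us protein.

I will go ahead in the ordinary way.

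1. I will calculate the chain mass from the construct, including the tag and allowing for possible removal of the initial methionine.
2. I will tell her to expect one main deconvoluted peak at that mass. The dimer separates under denaturing conditions, and there should be no biliverdin adduct.
3. Once the pilot's identity is confirmed, I will grow two litres at 0.02% arabinose, keeping the medium, temperature and timing the same and the aeration comparable.
4. I will purify on nickel resin, exchange into her assay buffer and check purity by SDS-PAGE. The solution should be essentially colourless.
5. I will determine chain concentration from absorbance at 280 nm with the coefficient calculated from the sequence, and submit the usual identity sample.

My answer to her is that the present induction is suitable and that she should expect apoprotein alone.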